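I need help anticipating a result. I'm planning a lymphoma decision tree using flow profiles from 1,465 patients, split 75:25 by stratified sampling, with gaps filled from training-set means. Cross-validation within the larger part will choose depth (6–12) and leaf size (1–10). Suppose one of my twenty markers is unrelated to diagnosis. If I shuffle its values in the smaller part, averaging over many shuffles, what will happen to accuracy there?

Shuffling can only change a prediction if the fitted tree splits on that marker. With about 1,100 training patients, a deep tree with small leaves could well overfit and make a few such splits by chance. However, those quirks don't carry into the roughly 366 held-out patients. There, an uninformative marker's real values are no better at routing patients than its shuffled ones. Overfitting may lower your baseline accuracy, but it won't create a systematic drop on shuffling.

The stratified split only preserves class proportions, and using training-set means avoids leaking test information. Mean filling does have a side effect, though: it puts all missing entries at one value, which a tree can isolate. For that to matter, gaps would have to be common, track diagnosis and add information beyond the other nineteen markers, as might happen with selectively ordered panels. Nothing you describe suggests that, and it would mean the column was related to diagnosis after all.

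Expect accuracy to stay essentially unchanged, giving a permutation importance near zero. If the tree never uses the marker, the change will be exactly zero. If it does, a few predictions will flip in each direction, each worth about 0.27 percentage points. Averaging removes the shuffle noise but not the chance features of this particular test set, so the mean may settle slightly above or below the original accuracy, probably within roughly one percentage point.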